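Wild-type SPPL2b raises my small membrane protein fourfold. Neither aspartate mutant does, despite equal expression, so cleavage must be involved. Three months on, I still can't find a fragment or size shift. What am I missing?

There may be no cleavage. Catalytic aspartates can also help bind and protect an uncleaved partner, so your mutants show only that those residues are needed. A direct substrate should usually fall. I would consider these explanations:

1. SPPL2b protects your protein by binding it. This is unproven for SPPL2b, so test a PAL-motif mutant, which keeps both aspartates. Confirm normal expression and localization but no cleavage of a known substrate, and compare all constructs by co-immunoprecipitation, correcting for target recovery. If the PAL mutant still raises your protein, cleavage is unnecessary. If all mutants lose the effect but still bind, favor proteolysis. If binding goes too, the question stays open.

2. SPPL2b removes a factor that drives your protein's turnover, such as a trafficking partner or ubiquitin ligase adaptor. Compare cycloheximide chases with wild-type and mutant SPPL2b, and try 100 nM bafilomycin A1 or 10 µM MG132 for six hours. An inhibitor that raises the protein mainly in mutant cells points to the route being blocked.

3. Synthesis increases, perhaps through a released intracellular domain. Check the mRNA by qPCR. If your protein is transfected, also test GFP driven by the same promoter.

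4. The protein moves into a more extractable pool. Compare your usual lysate with whole cells lysed directly in SDS.

Do the qPCR and SDS lysis while cloning, since they take only a couple of days. If turnover changes through proteolysis, compare wild-type and mutant membrane proteomes for type II proteins that fall, then test whether knocking them down reproduces the increase.

Direct removal of a few residues carrying a degradation signal remains possible, particularly if your protein is type II. Intact mass spectrometry would test that better than more blots, but I would pause the fragment hunt for now.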